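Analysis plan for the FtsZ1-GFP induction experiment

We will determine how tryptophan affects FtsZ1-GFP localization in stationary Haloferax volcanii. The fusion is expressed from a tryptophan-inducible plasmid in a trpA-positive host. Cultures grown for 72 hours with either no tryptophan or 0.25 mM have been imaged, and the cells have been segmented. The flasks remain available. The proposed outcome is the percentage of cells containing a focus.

That percentage may match across conditions because even leaky expression makes visible spots. We will therefore also measure spots per cell, area and background-subtracted intensity at shared, unsaturated settings. We expect several small spots without inducer and one focus roughly tenfold brighter with it.

Each culture will be diluted into its own medium and imaged at 0, 6, 12 and 18 hours, scoring rings separately. Uninduced spots should clear by about 12 hours. Persistent bright foci will be classed as probable aggregates, prompting reduced induction. These expectations rest on one fusion, so we will measure our own ratio.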